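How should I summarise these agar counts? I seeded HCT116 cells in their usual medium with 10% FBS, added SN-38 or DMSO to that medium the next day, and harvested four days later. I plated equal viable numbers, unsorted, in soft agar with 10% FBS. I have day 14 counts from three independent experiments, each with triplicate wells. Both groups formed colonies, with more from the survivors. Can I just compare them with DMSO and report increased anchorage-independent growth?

Counts like these arise when a fraction of the embedded cells keep dividing without attachment, and that fraction can reflect both the drug and the culture conditions before harvest. Interpretation gets harder when treatment takes place in reduced serum. Several days of that may leave untreated cells barely able to form colonies, even in full-serum agar, making survivors look unusually capable. The evidence is limited to one line, but in that design you would check by adding untreated cells grown in full serum.

Your cells were in 10% FBS from seeding onward. The DMSO arm is already both your serum-matched and your full-serum control, so go ahead with the comparison.

For each well, divide colonies by viable cells plated. Average the triplicates, then subtract DMSO efficiency from SN-38 efficiency within each experiment. Show the three differences with their mean and confidence interval, treating experiments as the replicates. If they support an increase, report that SN-38 survivors form anchorage-independent colonies more efficiently than vehicle-treated cells. You need no additional serum arm.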